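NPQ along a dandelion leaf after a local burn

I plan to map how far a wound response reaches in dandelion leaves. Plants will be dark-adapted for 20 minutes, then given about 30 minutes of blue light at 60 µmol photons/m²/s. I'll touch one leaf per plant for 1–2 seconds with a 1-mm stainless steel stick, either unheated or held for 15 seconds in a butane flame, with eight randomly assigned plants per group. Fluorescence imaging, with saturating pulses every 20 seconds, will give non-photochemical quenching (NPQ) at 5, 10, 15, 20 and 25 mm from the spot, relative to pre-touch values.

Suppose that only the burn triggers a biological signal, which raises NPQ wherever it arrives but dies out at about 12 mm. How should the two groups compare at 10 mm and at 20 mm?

Let's start with what the hot stick does besides wounding, because any direct heating could change fluorescence without a biological signal. Heat diffuses through wet tissue at roughly 0.15 mm² per second, so it travels about half a millimetre during our touch, and the thin leaf then loses it to the air. The stick also radiates, but it is small and only briefly nearby, so at 10 mm we might get a passing rise of very roughly a degree. To imitate a signal, it would need to heat that tissue much more strongly or for much longer. The butane flame stays away from the leaf, and any soot or oxide on the steel lands at the contact point.

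Next we have the contact itself. It could release latex, and the burn will kill and dry a small patch, changing its optical properties. Both effects should stay within a few millimetres, so they might touch our 5 mm reading but hardly the one at 10 mm. A brief touch could also nudge the leaf, but both groups share that handling, and we would see any displacement in the images.

Finally, our measuring light also acts on the leaf. Saturating pulses every 20 seconds add an appreciable dose to such dim blue light and can slowly raise NPQ, while blue light can move chloroplasts and alter apparent quenching. We may therefore see drift from the pre-touch values. However, both groups get the same illumination, and at 60 µmol photons/m²/s there should be plenty of room for NPQ to rise further.

So at 10 mm we expect a larger NPQ rise in burned leaves than in touched controls once the signal arrives, although it may be modest so near its limit. At 20 mm we expect the groups to match, both staying near their pre-touch values apart from any shared drift.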